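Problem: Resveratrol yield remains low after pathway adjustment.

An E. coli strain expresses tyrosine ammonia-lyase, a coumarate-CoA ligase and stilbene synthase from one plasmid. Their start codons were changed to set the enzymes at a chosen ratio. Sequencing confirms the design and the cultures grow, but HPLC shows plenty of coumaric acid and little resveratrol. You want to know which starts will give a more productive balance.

The usual remedy is to pick another set from a reporter table, but those strengths do not transfer reliably. Even familiar starts can move severalfold in either direction and swap ranks on a new gene with the same upstream elements. Folding of the mRNA and nearby initiation sites are likely reasons. Vary the starts on the pathway genes and select by resveratrol output.

1. Look just inside each gene for additional in-frame starts. These may maintain expression whichever codon you install.
2. Amplify each gene with primers carrying all four bases at each of its three start positions. Combine the products in a Golden Gate reaction, and sequence the library to detect base bias.
3. Choose a colony count from n = ln(1 − P)/ln(1 − f), where P is the desired chance of success and f is the acceptable fraction. Assuming f is 1%, about 300 colonies give 95%. You need not cover all 262,144 combinations, but many may be unproductive, so use a cheap preliminary signal that you have checked against HPLC.
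4. Compare resveratrol, intermediates and cell density with the unedited strain. Persistent coumaric acid points toward the ligase as a possible bottleneck. Retain good producers even if none of their starts is conventional.
5. Identify the winning codons, put them into a clean plasmid and repeat the measurements.
6. Quantify protein before reporting reduced expression. Within an operon, losing a standard start can coincide with more protein and no change in transcript. Try each construct across a broad range of dilutions, since an expected negative may give a strong signal.

If you can run only a handful of assays, compare the standard start with its nine single-base neighbors on the suspect gene.

Experience is limited to a few genes in E. coli, and full libraries have not been shown to beat smaller ones. Judge success by your rebuilt strains, and remember that good expression does not establish where translation began.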